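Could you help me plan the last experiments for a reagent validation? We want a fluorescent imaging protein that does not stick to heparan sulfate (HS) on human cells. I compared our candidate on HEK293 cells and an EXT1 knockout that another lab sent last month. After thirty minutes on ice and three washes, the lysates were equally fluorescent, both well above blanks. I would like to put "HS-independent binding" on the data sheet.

Hold that wording until we know what is growing in the knockout flask. Deficient CHO stocks can be overtaken by HS-positive cells within weeks. I cannot say how often that affects edited human lines, but any surviving unedited cells would distort your comparison in the same way. If half the culture binds like the parent, you lose half the real difference, and a lysate gives no warning.

1. Most importantly, stain both lines with 10E4 at the passage you assay. Rest trypsinised cells in medium for an hour, include secondary-only tubes, and exclude dead cells with a dye. Look for a bright subpopulation in the knockout's flow histogram.
2. If you find one, dilute to 0.5–1 cell per well, check for single colonies, and stain roughly twenty clones. Freeze a negative clone and a positive sibling promptly.
3. Measure your protein on ice by flow cytometry, restaining for HS in parallel. Subtract each sample's unstained median, then take positive minus negative.

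If verified negative cells still bind equally, above background, your wording is justified for those conditions.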